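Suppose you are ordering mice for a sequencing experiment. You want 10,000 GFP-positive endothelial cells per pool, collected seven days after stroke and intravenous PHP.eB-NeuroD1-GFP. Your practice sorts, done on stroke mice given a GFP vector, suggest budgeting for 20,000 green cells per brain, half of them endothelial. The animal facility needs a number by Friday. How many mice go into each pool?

Divide the cells required by the product of green cells recovered per mouse and the target fraction. The practice figures give 10,000 / (20,000 × 0.5), or one mouse.

But that fraction belongs to a different vector. This capsid reaches the brain through the vessel lining, and what it carries can change whether those cells end up green. With NeuroD1, a sensible starting assumption for day 7 is about one percent. Now we have 10,000 / (20,000 × 0.01), or fifty mice, assuming total recovery holds.

That assumption rests on little evidence. So before ordering, give a few stroke mice the real construct, using the intended dose, route and injection time. Identify the labeled cells in sections, confirm both yield and fraction by cytometry, and calculate each arm from its own pilot.

If the answer is unaffordable, consider sorting on CD31 regardless of GFP, since dark endothelium can still contain cargo RNA. And resist simply sequencing all green cells from both arms. You would confuse differences between cell types with effects of treatment.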